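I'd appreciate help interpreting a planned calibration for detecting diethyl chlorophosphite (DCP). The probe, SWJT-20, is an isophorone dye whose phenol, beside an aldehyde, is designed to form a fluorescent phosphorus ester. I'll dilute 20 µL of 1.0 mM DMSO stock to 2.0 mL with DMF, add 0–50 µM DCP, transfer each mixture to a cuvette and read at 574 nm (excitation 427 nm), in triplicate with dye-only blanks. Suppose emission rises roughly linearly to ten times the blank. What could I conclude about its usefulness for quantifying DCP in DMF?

The signal depends on a phosphorus ester made from a reactive P(III) chloride, and such esters can hydrolyse or oxidise, so I would first consider whether it survives the transfer to the cuvette. To spoil the calibration, a substantial fraction would have to disappear over the minute or so by which handling differs between samples. You are working at room temperature in an aprotic solvent with no added water, which limits hydrolysis. More directly, each mixture is transferred and read separately, so rapid fading would tend to show as scattered triplicates and an irregular curve. A steady rise to ten times the blank is hard to reconcile with timing dominating the readings, and a modest loss shared by standards and samples is absorbed into the slope.

You could therefore conclude that SWJT-20 is a useful turn-on probe for quantifying DCP in DMF over the tested range, up to 50 µM, with unknowns prepared and read like the standards. The final dye concentration is 10 µM with 1% DMSO throughout, and the dye-only blanks account for its own emission. The response averages about 0.18 times the blank signal per micromolar, so the signal doubles at roughly 5–6 µM.

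Fit intensity at 574 nm against concentration and read unknowns from that line, diluting any above the range. Estimate the detection limit as three times the blank's standard deviation divided by the slope, and the quantification limit as ten times.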